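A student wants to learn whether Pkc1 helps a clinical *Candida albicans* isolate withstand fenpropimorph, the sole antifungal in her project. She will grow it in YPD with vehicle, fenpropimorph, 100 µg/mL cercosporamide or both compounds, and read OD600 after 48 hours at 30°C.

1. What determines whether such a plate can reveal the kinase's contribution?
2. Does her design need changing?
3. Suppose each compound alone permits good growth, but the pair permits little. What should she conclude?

1. An inhibitor's ability to sensitize cells can depend on its partner drug. In one clinical isolate in YPD, cercosporamide fails to enhance terbinafine, although staurosporine succeeds and *PKC1* deletion sensitizes laboratory strains. Terbinafine therefore calls for staurosporine.

2. It does not. Her partner drug is fenpropimorph, which cercosporamide does enhance under those conditions, as it does fluconazole. Her inhibitor-only wells already check for toxicity.

3. She should report support for Pkc1's role in fenpropimorph tolerance, leave firm attribution to genetics, and carry on with cercosporamide.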